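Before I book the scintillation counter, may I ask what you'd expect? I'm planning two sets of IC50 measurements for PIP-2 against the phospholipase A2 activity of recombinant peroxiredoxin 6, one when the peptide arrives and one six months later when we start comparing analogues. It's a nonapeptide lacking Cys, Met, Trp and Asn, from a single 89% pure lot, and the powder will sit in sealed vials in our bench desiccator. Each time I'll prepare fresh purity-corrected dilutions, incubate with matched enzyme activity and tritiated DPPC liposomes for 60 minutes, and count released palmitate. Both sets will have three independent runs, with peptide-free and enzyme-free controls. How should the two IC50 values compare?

The comparison depends mainly on whether a weighed milligram of powder contains the same amount of active peptide after six months. Chemical degradation at room temperature is the first possibility. This sequence lacks the residues most prone to oxidation, Cys, Met and Trp, as well as Asn, the one most prone to deamidation. Slower reactions, such as Asp isomerisation, Gln deamidation and backbone cleavage, remain possible, but they need water and molecular mobility, both scarce in a sealed, desiccated powder. About half the peptide would have to be lost to double the IC50, whereas a rough expectation here is a few percent at most.

Water uptake could also inflate the weighed mass, since peptide salts are often hygroscopic. Sealed vials over active desiccant limit this, and bench storage avoids the condensation that comes with opening cold vials. Even a 5% gain in mass would raise the apparent IC50 by only about 5%. The 89% purity figure does not account for counterions or water, but with one lot and the same correction, that offset affects both sets equally.

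The assay itself could drift between dates. Tritium decays by only about 3% in six months, which cancels when counts are expressed against each run's peptide-free control. Matched enzyme activity and enzyme-free blanks address the main changes in enzyme performance and substrate background. Ordinary differences between liposome preparations are likely to contribute more scatter than peptide storage does.

The two IC50 values should therefore agree within normal run-to-run variation, roughly 1.5-fold to twofold for this kind of assay, with no appreciable loss of potency at six months. The storage plan is adequate, and the counter can be booked as planned.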